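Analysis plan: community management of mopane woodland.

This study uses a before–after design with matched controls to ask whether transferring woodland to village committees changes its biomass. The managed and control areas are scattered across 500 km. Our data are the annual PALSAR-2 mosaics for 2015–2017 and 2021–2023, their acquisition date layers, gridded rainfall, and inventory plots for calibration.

Offsets between satellite paths could masquerade as management effects. Rainfall adjustment may miss them, probably partly because the mosaics arrive already adjusted. We will therefore map annual percentage change in linear power for all nine before–after pairings. In overlapping windows spanning several paths, we will flag path combinations whose change quartiles, or wooded fraction above the pooled median change, fall outside the local 10th–90th percentiles. Areas flagged in most windows will lose that pairing. Each period's composite will weight years by their remaining pairings, pixel by pixel, before biomass conversion.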